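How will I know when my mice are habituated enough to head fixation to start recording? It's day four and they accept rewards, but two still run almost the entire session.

They're ready when their behavior is stable for two or three consecutive sessions of the full recording length. Look for mice that settle within about five minutes, take rewards promptly, groom, and alternate smooth running with quiet rest. Accepting rewards on day four is a good sign, and seven to ten days is a common total.

Running alone doesn't mean distress, as some mice simply love a wheel. An even gait with pauses to drink is reassuring. Frantic bursts, backing up, twisting against the headplate, squinting, vocalizing or persistent heavy defecation suggest stress.

I'd give your two runners another three to five days, with the microscope lights and sounds on. Check their head height and position over the wheel, since awkward posture or a wheel that spins too freely can make standing still difficult. If they look stressed, drop back to ten minutes and build up by five to ten minutes daily, tracking weight as you go. The others can start once they meet your criteria.

If the two remain relaxed but keen runners, record them and log wheel speed and pupil size, because locomotion strongly changes cortical activity. If you need quiet wakefulness, add slight wheel friction or habituate the whole cohort to a tube.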